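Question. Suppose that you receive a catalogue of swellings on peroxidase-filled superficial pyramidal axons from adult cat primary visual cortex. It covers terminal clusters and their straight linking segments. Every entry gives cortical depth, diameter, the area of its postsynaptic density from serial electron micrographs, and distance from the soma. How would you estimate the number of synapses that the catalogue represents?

Model answer. Converting swellings to synapses can amount to identifying a structure by its shape. That inflates a count whenever unrelated objects have the same form and nobody examines their contents. On these axons, many linking swellings contain mitochondria but no vesicles, so light-microscope counts need a factor of about 0.55 there, against about 1 in clusters.

However, every entry here has a measured postsynaptic density. Each is therefore a verified synaptic bouton, and the list contains no purely mitochondrial swellings. Applying 0.55 would discard real synapses. I would add up the entries and estimate one synapse for each, on linking segments and in clusters alike.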